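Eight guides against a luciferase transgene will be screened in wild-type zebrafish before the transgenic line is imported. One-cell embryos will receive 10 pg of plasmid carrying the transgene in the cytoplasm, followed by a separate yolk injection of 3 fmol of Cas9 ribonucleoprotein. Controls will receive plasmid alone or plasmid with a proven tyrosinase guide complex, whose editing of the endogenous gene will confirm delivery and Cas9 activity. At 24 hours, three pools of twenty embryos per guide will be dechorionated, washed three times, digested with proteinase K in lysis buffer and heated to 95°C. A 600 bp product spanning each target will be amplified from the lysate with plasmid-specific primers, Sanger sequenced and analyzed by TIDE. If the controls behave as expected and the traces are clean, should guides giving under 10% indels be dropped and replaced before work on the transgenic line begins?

A low score is only a reason to discard a guide if a good guide would have scored high in this assay. Clean traces and three pools make sequencing noise and a few bad injections unlikely explanations. Shortage of Cas9 also seems unlikely. For a plasmid of around 5 kb, 10 pg is about two million copies, while 3 fmol is nearly two billion complexes. Tyrosinase editing will show that complexes injected into the yolk reach nuclei and work there.

But what does tyrosinase tell me about editing a plasmid? That gene is present at two copies per cell, inside the nucleus, where breaks are repaired and the resulting indels are copied at every division. Injected plasmid is distributed unevenly, and much of it may remain outside nuclei. Cas9 could cut it there without an indel ever forming. A molecule that stays broken or is degraded gives no product across the target, so successful cutting can simply remove it from my measurement. Meanwhile, every surviving intact copy amplifies. Washing removes DNA from the outside of the embryo, but does nothing about unedited plasmid within it.

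TIDE will therefore report the indel fraction among whichever plasmids remain amplifiable. If, for illustration, a tenth of those had been through nuclear cutting and repair, a guide that edited 80% of that tenth would score 8%. I would discard an excellent guide, and its replacement would face the same ceiling. Both controls could look perfect throughout, because neither shows that a proven guide produces abundant indels in plasmid DNA.

I cannot say how severe this dilution will be, since embryos can rejoin injected DNA, and a high score would still be encouraging. I am fairly sure, though, that the 10% cutoff has no established meaning here. I will not drop or replace guides on that basis. I will keep all eight and rank them by editing of the integrated transgene in the first embryos from the imported line, which costs little more than one round of injections.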